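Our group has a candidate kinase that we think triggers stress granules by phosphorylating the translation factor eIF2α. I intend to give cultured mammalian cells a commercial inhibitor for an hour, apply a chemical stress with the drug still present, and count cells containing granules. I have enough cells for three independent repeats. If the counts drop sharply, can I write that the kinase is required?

You will need more than counts. In rat kidney NRK-52E cells, C16, an inhibitor of the kinase PKR, blocks granules at 5 μM without reducing eIF2α phosphorylation, and shifts the nuclear proteins HuR and TIA-1 into the cytoplasm. Whether your compound does likewise is an open question, but if so, you could credit a signal that never changed.

Build each repeat around vehicle, inhibitor only, stress only and both together, using your intended dose and timing. Blot for phosphorylated and total eIF2α, and count granules with an antibody to the endogenous marker YB-1. Stain HuR too, dividing mean nuclear by mean cytoplasmic intensity. A value below the corresponding drug-free sample shows relocation.

Should granules go while phosphorylation holds, reject reduced eIF2α signaling as the explanation, regardless of HuR. Try a lower dose that still inhibits the kinase, or a knockdown, and repeat the comparison to see whether that helps. Should granules persist, carry on with normal controls and note any HuR shift. Should both readouts drop, confirm the kinase genetically before writing that it is required.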